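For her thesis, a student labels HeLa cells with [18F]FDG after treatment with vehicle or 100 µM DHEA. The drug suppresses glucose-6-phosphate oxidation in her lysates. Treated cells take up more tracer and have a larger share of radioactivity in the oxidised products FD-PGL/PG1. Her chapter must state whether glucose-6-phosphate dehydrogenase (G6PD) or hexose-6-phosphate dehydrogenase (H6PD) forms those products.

**1. What would a quick conclusion get wrong?**

It would credit H6PD because the peak survived a G6PD inhibitor. However, a glucose-6-phosphate assay does not forecast whether FDG products will rise or fall. DHEA, and the more selective G6PDi-1, can enhance uptake and FD-PGL/PG1 although G6PD knockdown cuts the metabolite by more than half and H6PD knockdown scarcely alters it. Claiming an inactive drug or faster native glucose flux would be equally unjustified.

**2. How should she complete the experiment?**

The decisive step is to silence each enzyme in its own set of dishes, alongside control siRNA. Immunoblots for both proteins set the timing, typically near 72 hours. Parallel dishes receive vehicle, DHEA or G6PDi-1, either with the tracer or an hour earlier.

All dishes are labelled for 60 minutes in 1 g/L glucose, counted for uptake and extracted in cold methanol and buffered saline (3:1). She resolves the extracts by strong anion-exchange radio-HPLC with a phosphate gradient, matching peaks to enzymatically prepared standards. Spontaneous hydrolysis means that lactone and acid are reported as one. Using peaks that reach five times background, she calculates:

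Fraction = peak area / sum of peak areas.

Estimated amount = fraction × uptake per cell.

She also follows lysates at 340 nm with 0.6 mM NADP+ and 30 mM of either glucose-6-phosphate or FDG-6-phosphate, with and without inhibitor. This tests whether the drug treats the two reactions differently.

**3. What may the chapter then claim?**

It may attribute the products to an enzyme whose silencing lowers them, even if untreated lysate shows no measurable FDG-6-phosphate oxidation. If FDG-1-phosphate also climbs with drug, it should mention a broader metabolic shift. The pattern has little replication, lacks animal confirmation and is not seen by every laboratory, so she should confirm it with fresh HeLa transfections, as you should in your cells.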